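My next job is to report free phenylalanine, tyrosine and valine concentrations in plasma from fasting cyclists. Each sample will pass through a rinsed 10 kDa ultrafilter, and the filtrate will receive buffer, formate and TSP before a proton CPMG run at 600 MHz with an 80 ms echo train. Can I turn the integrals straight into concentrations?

I would hesitate if protein were going into the tube and the goal were totals. In intact plasma, protein broadens and weakens CPMG peaks, leaving values low by up to 30% and occasionally by half, and I'd correct them from their excess linewidth.

Here, though, the 10 kDa membrane holds albumin back, and the free pool that passes through is exactly what I'm asked to measure. I'll integrate against the internal standard, allow for proton counts and dilution, and report the filtrate values as free concentrations with no linewidth factor.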